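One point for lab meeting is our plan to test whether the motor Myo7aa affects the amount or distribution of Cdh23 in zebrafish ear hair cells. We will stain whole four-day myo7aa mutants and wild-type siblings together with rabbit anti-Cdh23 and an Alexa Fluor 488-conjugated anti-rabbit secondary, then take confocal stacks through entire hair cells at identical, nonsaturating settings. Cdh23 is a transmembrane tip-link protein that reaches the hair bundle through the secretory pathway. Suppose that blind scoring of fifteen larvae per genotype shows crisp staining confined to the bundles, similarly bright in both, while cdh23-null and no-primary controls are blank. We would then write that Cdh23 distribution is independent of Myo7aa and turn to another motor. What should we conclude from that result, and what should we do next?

Before we write that sentence, think about where Cdh23 has been. It is made in the endoplasmic reticulum, crosses the Golgi, travels in vesicles and finally concentrates in the bundle. Growing hair cells should therefore hold some in the cell body. Yet our wild types show none there, so a pool we have good reason to expect is missing from the images.

Could the bundle signal be spurious? The blank null and no-primary controls make that very unlikely. Saturation cannot explain the equal brightness, and the stacks cover whole cells, so we have not simply missed the right plane. Could antibody have failed to get in? It reached bundles inside a closed ear, which argues for reasonable permeabilization, although it does not guarantee access to every compartment.

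That leaves detection. Each bound primary collects only a few fluorescent secondaries, and we set the microscope so that the brightest structure stays in range. Molecules packed at bundle tips show up crisply, while as many or more spread through the much larger cell body could sit below background. The mutant could have several times the normal internal pool, or almost none, and both genotypes would still look black there. Our blank controls establish that what we see is Cdh23, but say nothing about how much we miss.

Wouldn't a transport defect dim the bundles anyway? A severe one should. But if bundles have limited docking sites, slower delivery could fill them by day four while the surplus backs up below. That is only a possibility, but it is just the sort of thing losing a motor might cause.

I am confident we can say that Cdh23 reaches bundles at roughly normal levels in these mutants at four days. We cannot yet say that its total amount or distribution is independent of Myo7aa. Before changing motors, let's repeat the stain with tyramide amplification, exposing for cell bodies and processing cdh23 nulls identically. Only once wild-type cell bodies show signal above the nulls should we compare the mutants, and if they match there too, we move on.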